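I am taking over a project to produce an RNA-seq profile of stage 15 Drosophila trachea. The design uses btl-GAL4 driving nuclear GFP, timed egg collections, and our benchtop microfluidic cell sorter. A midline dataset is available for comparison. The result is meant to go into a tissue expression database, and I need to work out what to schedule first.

Purity comes first. Sorting stage 11–16 embryos on btl-enh-RFP-moe gives only around twofold trachealess enrichment, with stray transcripts that no midline comparison covers. My driver and instrument may differ, so I'll test them. I'll gate against GFP-negative embryos' cells, sort small replicates, and run qPCR against input for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm, using markers clearly present beforehand. I need trachea far up and everything else except midline virtually gone. Otherwise I'll try a more selective label, tighter gates and singlets only, then recheck whether that helped. Libraries wait for a pass.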